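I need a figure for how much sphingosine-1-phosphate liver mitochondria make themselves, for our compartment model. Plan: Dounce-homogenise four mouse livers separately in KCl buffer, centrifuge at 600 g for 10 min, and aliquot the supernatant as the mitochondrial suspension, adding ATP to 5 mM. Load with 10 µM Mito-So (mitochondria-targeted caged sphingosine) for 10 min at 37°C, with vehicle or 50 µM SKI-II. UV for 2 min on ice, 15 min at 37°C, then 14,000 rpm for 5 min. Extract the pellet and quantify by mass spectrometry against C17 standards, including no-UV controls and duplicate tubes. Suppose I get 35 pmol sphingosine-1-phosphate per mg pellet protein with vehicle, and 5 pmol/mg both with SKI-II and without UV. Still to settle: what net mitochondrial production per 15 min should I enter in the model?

Your mass spectrometer measures sphingosine-1-phosphate that ends up in the pellet, wherever it was made. The subtraction gives 30 pmol/mg, and the controls show that this depends on uncaging and is sensitive to SKI-II. Neither locates the enzyme, because SKI-II inhibits both sphingosine kinases throughout the tube.

The main difficulty is that a 600 g supernatant still contains essentially all the cytosol, plus microsomes, lysosomes and other membranes. Mito-So determines where sphingosine is released, but the freed lipid has lost its targeting group and can move between membranes well within 15 minutes. It then meets extramitochondrial kinases supplied with 5 mM ATP, and their product can partition into the membranes you pellet. Since much of the kinase activity is expected to lie outside mitochondria, this could account for a large share of the signal, or all of it. Mitochondria with no kinase at all could give you the same 35, 5 and 5.

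There are also errors in the other direction. Product made by mitochondria can escape into the discarded supernatant or be destroyed by microsomal lyase and phosphatases, and nonmitochondrial protein inflates your denominator. These are unlikely to be negligible in this mixture, so 30 is not even a safe upper limit.

I would not enter a mitochondrial production figure from this experiment. You can report 30 pmol per mg pellet protein per 15 min as net pellet-associated accumulation in a postnuclear supernatant. For the model, pellet and wash the mitochondria before loading, preferably purify them on Percoll, and check cytosolic and endoplasmic reticulum markers. Repeat with ATP and respiratory substrate, extracting both pellet and supernatant over a short time course. Adding cytosol back will show how much it contributes. Even that rate will describe production with supplied sphingosine, so measure the amount released and scale to the substrate level in your model.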